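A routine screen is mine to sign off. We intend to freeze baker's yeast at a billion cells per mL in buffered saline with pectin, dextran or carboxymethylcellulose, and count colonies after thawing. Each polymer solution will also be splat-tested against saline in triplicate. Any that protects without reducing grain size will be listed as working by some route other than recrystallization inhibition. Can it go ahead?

The list would describe full suspensions on the strength of tests on the liquid alone. Taking out a constituent also takes out any influence it has on the rest, so an activity can disappear merely through sample preparation.

Here we'd be taking out the yeast, and might wrongly list a polymer as having no effect on ice. I know that hyaluronate can be inactive alone yet inhibit recrystallization with sheep red cells. With the cause unresolved, I can't predict that for yeast, but I can check.

Before a cell-free negative excludes the mechanism, I want it tested with cells. For each protective polymer, I'll run washed yeast with and without it, at the freezing density and protective dose, beside the original pair and also in triplicate. Yeast alone will account for simple obstruction of the ice. A polymer goes on the list only if it fails to reduce grain size in both comparisons.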